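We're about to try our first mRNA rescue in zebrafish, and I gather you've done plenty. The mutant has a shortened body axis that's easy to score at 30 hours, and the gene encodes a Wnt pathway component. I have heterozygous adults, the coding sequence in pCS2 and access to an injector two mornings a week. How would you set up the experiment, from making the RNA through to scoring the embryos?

Inject a heterozygous incross with a dose series, score blind, then genotype. Dose matters most, because too much of a Wnt component can itself disturb the axis.

Linearise pCS2 with NotI, provided your insert lacks a site, and transcribe 1 µg with a capped SP6 kit. The vector supplies the polyadenylation signal. Treat with DNase, purify, check on a gel and freeze single-use aliquots at minus 80 °C.

Set up pairs with dividers the evening before. Inject 1 nl at the one-cell stage, calibrating the drop in oil and including 0.05% phenol red. Start with 5, 25 and 100 pg, going down to around 1 pg or less for a potent ligand such as Wnt8. Use the first morning to find the highest dose that leaves siblings normal. Then inject 80 to 100 embryos per condition, giving 20 to 25 mutants, with uninjected and GFP RNA controls from the same clutch.

Raise them at 28.5 °C and record deaths. At 30 hours, dechorionate, photograph side on, measure length and genotype individually, since rescued mutants can pass for siblings. Compare mutants across treatments in three clutches, ideally adding RNA carrying the mutation as a negative control.

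Partial rescue is a good result. If there is none, check translation with a tagged version, then consider a Tol2 transgene for later or localised expression.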